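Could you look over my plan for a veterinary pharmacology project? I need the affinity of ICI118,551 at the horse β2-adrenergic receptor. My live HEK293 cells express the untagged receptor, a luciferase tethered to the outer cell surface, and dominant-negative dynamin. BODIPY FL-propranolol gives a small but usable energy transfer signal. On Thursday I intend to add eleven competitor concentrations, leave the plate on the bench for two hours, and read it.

Spend those two hours on ice, then read promptly. Your signal reflects surface receptor number as well as occupancy, and mutant dynamin blocks endocytosis without stopping delivery. At room temperature, low ICI118,551 concentrations can lift β2 signals above tracer alone, spoiling the fit. Chilling restores ordinary displacement.

Extra receptor reaching the surface is an untested explanation, and the evidence covers one receptor and competitor pair, so run a bench plate alongside for your horse construct. If only that plate rises, use the cold data. Confirm that longer incubation leaves the IC50 unchanged, and report the temperature.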